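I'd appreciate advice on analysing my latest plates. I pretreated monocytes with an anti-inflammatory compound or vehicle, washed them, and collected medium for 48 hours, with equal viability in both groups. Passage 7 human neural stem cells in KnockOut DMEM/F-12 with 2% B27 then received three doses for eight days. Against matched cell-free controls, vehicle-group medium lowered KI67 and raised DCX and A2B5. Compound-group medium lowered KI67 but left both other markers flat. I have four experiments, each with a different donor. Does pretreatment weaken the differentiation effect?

That is the natural reading, and you can proceed with the ordinary analysis. Flat lineage markers alongside falling KI67 are suspect when the recipient culture may be unable to respond, as can happen in Neurobasal/B27 or after many passages. Here, your vehicle-group medium raised both markers in the same early-passage cells and base. The assay is demonstrably responsive, so there is no need to change media or thaw another vial.

For each marker, fit percent positive ~ treatment × dose + (1 | experiment), with cell-free, vehicle and compound as the treatment levels. Because each experiment used its own donor, that random effect covers both. Compare compound directly with vehicle, since significance in one group and its absence in another does not establish a difference. Report the estimates with confidence intervals and plot each donor.

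If that contrast supports what you see, conclude that pretreatment reduces the conditioned medium's ability to induce early neuronal and glial markers, while an antiproliferative effect remains. Keep the claim to these early markers in this culture system.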